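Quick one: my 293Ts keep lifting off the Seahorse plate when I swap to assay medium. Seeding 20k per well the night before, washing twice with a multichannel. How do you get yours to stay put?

Coat the plate with poly-D-lysine and wash more gently, since 293Ts barely grip bare plastic. Assuming a 96-well plate, add 25 µl of 50 µg/ml per well for an hour at room temperature, rinse twice with sterile water, and let it dry. Your 20k is reasonable. Leave the freshly seeded plate in the hood for 45 to 60 minutes so the cells settle evenly.

At the swap, never empty the wells. Leave about 20 µl behind, slowly run 200 µl of warm assay medium down the wall, remove the same amount, and top up to 180 µl. Keep the tips off the bottom and avoid the vacuum aspirator. One wash is usually enough for oxygen consumption, but keep the second if you need acidification rates, because leftover bicarbonate buffers the signal.

Check under the microscope before washing, after washing and after the run. If they peel off as a sheet, they're probably too confluent, so try 12 to 15k. If they're still rounded before you start, seed 8 to 10k two days ahead. Bare patches that appear only after the run point to mixing, so shorten that step.

If they still lift, plate them on the day in assay medium on Cell-Tak, spin at 200 g for one minute with no brake, and rest them for 30 minutes at 37°C without CO2.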